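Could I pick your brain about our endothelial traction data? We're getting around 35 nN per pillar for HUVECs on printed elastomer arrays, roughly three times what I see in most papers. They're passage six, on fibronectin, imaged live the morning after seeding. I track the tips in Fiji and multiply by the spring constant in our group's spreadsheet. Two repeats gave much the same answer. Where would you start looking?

I'd start with the spreadsheet's spring constant, because an error there would repeat perfectly. Find out whether it was measured on your printed pillars or calculated for an older design or material. For a cylinder, k = 3πEd⁴/(64L³), so pillars just 25% thinner than assumed make your forces three times too high. Check the formula and modulus, then measure diameter and height in liquid by confocal. If k was measured, ask whether that was in air. Slender printed IP-PDMS beams can be several times softer once immersed, so a dry value could inflate your forces, though pillars and other resins may behave differently. Lateral calibration in medium with an AFM or microforce probe would settle it.

Next, check the deflections. Confirm that Fiji returns the known pitch, and track cell-free pillars, which should read near zero after drift correction. A z-stack will show whether cells sit on the tips, as the formula assumes. If they reach down the sides, stamp fibronectin on the tops and block the rest with 0.2% Pluronic F-127.

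Then make sure you're comparing the same quantity. Peak or edge-pillar forces can easily be three times the average under a whole cell, and cells generally pull harder on stiffer, wider pillars.

Your culture conditions sound ordinary, so if those checks pass, 35 nN may well be real. Run the same cells on calibrated moulded PDMS posts of similar stiffness for an independent comparison. If only k was wrong, you can simply rescale both existing datasets.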